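When does "no change" mean that nothing changed? I have been reading about kidney cells in which an interleukin-1 blocker sharply lowers one transcript but leaves another, Fas, untouched. A trace of signal induces Fas fully, so the unblocked remainder is probably enough.

Sensor chemists have a similar complaint. Molecules binding in an electrode's coating should cut the current from a dissolved probe, but fast probes carry on regardless, probably helped by longer-range electron transfer. Both measurements have so much in reserve that real interference goes unrecorded.

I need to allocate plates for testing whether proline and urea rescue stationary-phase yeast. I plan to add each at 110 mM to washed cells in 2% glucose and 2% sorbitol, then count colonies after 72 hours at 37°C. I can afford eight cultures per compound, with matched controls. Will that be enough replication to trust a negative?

All eight would sit at one intense stimulus. If that pins the response at its maximum, repetition just measures the maximum more precisely. Killing would be my Fas signal or probe current, and the nutrients my undetected interference. I could confidently call two protective compounds useless.

Although 10 mM glucose kills about as well as 2% (110 mM), these compounds give three logs or more of protection only at the lower dose. Why remains unproven, and my strain may differ.

I will first titrate untreated cells from 0 to 110 mM, sampling closely up to 10. Then I will put four cultures at the lowest fully killing dose and four at 110 mM. At each I will calculate log10(treated survival/control survival), and compare those values with confidence intervals before writing "inactive."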